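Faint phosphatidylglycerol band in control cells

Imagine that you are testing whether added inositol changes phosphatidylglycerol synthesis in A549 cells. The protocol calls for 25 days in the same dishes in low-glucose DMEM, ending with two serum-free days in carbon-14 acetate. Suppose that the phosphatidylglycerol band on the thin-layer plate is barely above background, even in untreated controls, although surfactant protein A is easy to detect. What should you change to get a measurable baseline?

Repeat with fresh dishes and harvest between days 4 and 7. Unpassaged A549 monolayers in this medium progressively stop making phosphatidylglycerol, with a marked drop beyond day 10. An almost empty band is expected at day 25, and extra isotope or a longer exposure will not restore synthesis. Nor will Ham's F-12, in which it also fades.

Surfactant protein A is a misleading guide, because it climbs back to its day 7 level in old cultures where many cells are dying. That recovery may be a reaction to stress, although this is unproven.

1. Start each 90 mm dish with 200,000 cells in low-glucose DMEM and 10% serum, renewing the medium at intervals of two to four days.
2. Give 0.5 µCi/mL carbon-14 acetate without serum for the last 48 hours.
3. Extract and separate the cell lipids, and normalise phosphatidylglycerol counts to protein.
4. Assess cell death in a matching unlabelled well with annexin V and propidium iodide.

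For the inositol comparison, label all groups on day 4 and harvest on day 6.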